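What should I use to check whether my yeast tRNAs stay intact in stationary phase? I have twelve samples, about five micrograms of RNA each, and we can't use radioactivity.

Use a northern blot with biotinylated DNA oligo probes and chemiluminescent detection. It shows both loss of full-length tRNA and the appearance of fragments, and five micrograms is enough for two runs.

Load 2 micrograms per lane on a 15-well, 12% polyacrylamide gel containing 7 to 8 M urea, after heating in formamide loading buffer at 70 °C for five minutes. Include a low-range RNA ladder and log-phase RNA extracted the same way. RNA from cells treated with hydrogen peroxide makes a useful positive control for cleavage. Stop before the bromophenol blue runs off, stain with SYBR Gold and photograph, then transfer to positively charged nylon in 0.5× TBE and UV crosslink.

Start with two or three tRNAs, such as Glu, Gly and His, using separate probes of about 20 to 25 nucleotides for the 5′ and 3′ halves. Avoid spanning the anticodon, where cleavage usually occurs. Hybridise overnight at 37 to 42 °C with roughly 5 nM probe, wash in 2× SSC with 0.1% SDS, and detect with streptavidin-HRP. Avoid milk as a blocker because it contains biotin. Strip between probes and finish with 5S as a loading check, remembering that rRNA can also decline in stationary phase.

Intact tRNAs run at about 70 to 90 nucleotides and halves at 30 to 45. Take a short exposure for quantification and a long one for fragments, which are often a tiny fraction of the total. Discrete halves suggest cleavage in the cells, while smearing that also affects the log-phase control points to handling. Try the procedure on spare log-phase RNA first.

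If you only need to detect gross breakdown, the stained gel alone will do, using about 300 ng per lane. DIG-labelled probes work equally well if your lab stocks the reagents, and near-infrared probes are better for quantification if you have a scanner. Skip RT-qPCR, since tRNA modifications interfere with reverse transcription.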